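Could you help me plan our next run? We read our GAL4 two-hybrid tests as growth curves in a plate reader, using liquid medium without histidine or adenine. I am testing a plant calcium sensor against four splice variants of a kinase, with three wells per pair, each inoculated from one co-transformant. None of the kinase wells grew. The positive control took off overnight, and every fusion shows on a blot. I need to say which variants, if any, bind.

Give each variant 50–100 wells, one colony per well, with equally many for both empty-vector controls. A real interaction may activate reporters in only 5–20% of co-transformants, and at 10%, three wells miss it about 73% of the time. Keep colonies unmixed, confirm viability in medium selecting only for the plasmids, and score the fraction responding. Accept an excess over controls that recurs after a fresh transformation. Those percentages rest on one protein pair, so let your own counts show whether this kinase behaves similarly.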